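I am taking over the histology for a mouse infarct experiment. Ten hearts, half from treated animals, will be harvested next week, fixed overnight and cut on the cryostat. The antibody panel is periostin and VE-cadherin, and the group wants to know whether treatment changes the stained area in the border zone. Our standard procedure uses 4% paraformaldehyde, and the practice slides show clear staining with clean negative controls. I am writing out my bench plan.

Is there any reason to change fixative? Overnight paraformaldehyde (PFA) can give poor contrast for N-cadherin and connexin-43 at intercalated discs. For those I would use plain 3% glyoxal in PBS, leaving out the acetic acid found in brain recipes because it can cancel the benefit in heart. My panel is periostin and VE-cadherin, however, and neither has a known gain from glyoxal. The evidence on that is slim, but our practice slides settle the practical question. I'll stay with PFA.

1. I'll prepare 4% PFA in PBS in the hood. For 100 mL, that is 25 mL of 16% stock, 10 mL of 10× PBS and 65 mL of water.
2. With each mouse under terminal anesthesia, I'll perfuse the left ventricle with PBS to clear the blood and follow with fixative.
3. Each heart will be immersed overnight at 4°C. I'll log the times so that both groups get equal fixation.
4. After washing, the hearts will spend a night in 15% sucrose and another in 30%. I'll then freeze them and cut sections of one thickness at matched levels through the infarct.
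5. I'll permeabilize, block and stain exactly as for the practice slides, mixing treated and untreated samples in each run. Controls without primary antibody will show how much the injured tissue fluoresces by itself.
6. I'll check an eosin-stained neighboring section for tears and widened gaps, since these would distort an area measurement.
7. With the slides coded, I'll define the border zone by one rule, image at constant settings and apply one threshold per marker throughout.

For each marker I'll divide positive area by tissue area, average the fields within each heart, and compare the five treated animals with the five controls.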